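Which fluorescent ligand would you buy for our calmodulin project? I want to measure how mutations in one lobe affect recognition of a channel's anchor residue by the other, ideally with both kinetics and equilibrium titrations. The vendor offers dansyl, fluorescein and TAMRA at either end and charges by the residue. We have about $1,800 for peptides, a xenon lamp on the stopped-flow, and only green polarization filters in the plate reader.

I would buy an N-terminal fluorescein peptide, since it suits both your green polarization filters and the xenon lamp. Dansyl often changes intensity more on binding calmodulin, but would confine you to cuvette titrations, and TAMRA needs new filters.

Keep the whole binding motif, usually 20 to 25 residues, because trimming can remove one lobe's contacts. Ask for quotes at 95% purity in this order:

1. Get 1 to 2 mg of wild-type peptide with single-isomer 5-FAM on a short spacer. Label the other end if the anchor is close to the N terminus.
2. Get about 5 mg of unlabeled wild type for displacement and competition.
3. Add the unlabeled anchor variant to complete the equilibrium cycles.
4. Spend what remains on the labeled anchor variant for matching kinetics.

On the stopped-flow, excite near 490 nm with a 515 nm long-pass filter. Check the intensity change before ordering the second labeled peptide. If it is small, use anisotropy if you have polarizers, or the peptide's tryptophan if it has one, since calmodulin has none. Otherwise, put the remaining money into dansyl.

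Hold pH near 7.5 and free calcium constant. Calmodulin often binds with nanomolar or tighter affinity, so use about 1 to 2 nM tracer and a quadratic fit, and rely on kinetics if the titration is stoichiometric.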